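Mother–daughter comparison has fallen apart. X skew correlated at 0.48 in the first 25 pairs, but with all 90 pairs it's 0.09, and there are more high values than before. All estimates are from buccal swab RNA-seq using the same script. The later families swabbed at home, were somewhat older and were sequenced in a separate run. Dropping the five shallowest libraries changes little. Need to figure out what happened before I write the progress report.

My best bet is that the home swabs gave less intact RNA, creating false high skew, and that the original 0.48 was optimistic anyway. A library made from few molecules can be deep yet have distorted allele ratios, so dropping the shallowest five didn't test this.

I'll first run the same pipeline on each sample's chromosomes 7 and 8, the closest in size to the X, and compare batches, alongside RNA yield, duplication, bacterial fraction and informative X sites. If high-skew samples are also imbalanced on the autosomes, their X values can't be read as inactivation ratios. I'll exclude any with a folded estimate of 0.60 or more on either autosome, after checking that our good libraries fall below that empirical cutoff. Then I'll apply one complexity threshold to everyone, blind to pairing, and check kinship and mixtures from the SNPs, since home swabs are easily swapped or contaminated.

If the autosomes look clean, age comes next. Skew rises with age, especially in the leukocytes that swabs pick up, so the high values should cluster in older mothers and samples rich in PTPRC. I'll plot the batches separately and adjust for age and cell composition.

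Collection and run are confounded, so separating them means re-swabbing about ten extreme and five ordinary participants under supervision, straight into stabiliser, and preparing their old and new RNA together with UMIs.

There may be no correlation to recover. The 95% intervals are roughly 0.10 to 0.74 for the pilot and −0.12 to 0.29 overall. I'll report both, and say that the initial association has not held up and collection effects are being checked.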